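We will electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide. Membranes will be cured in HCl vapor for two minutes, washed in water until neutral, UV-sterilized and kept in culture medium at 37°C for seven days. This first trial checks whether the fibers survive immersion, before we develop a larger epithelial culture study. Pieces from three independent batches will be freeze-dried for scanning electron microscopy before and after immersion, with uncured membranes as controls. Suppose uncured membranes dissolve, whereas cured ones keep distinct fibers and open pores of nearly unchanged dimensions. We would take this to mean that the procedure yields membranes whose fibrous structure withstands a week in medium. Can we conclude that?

If curing makes these fibers stable, I expect the uncured membranes to dissolve and the cured ones to look much the same after a week. I need to work out whether a membrane that had failed could give me the same pictures.

The chemistry is reasonable. Acid catalyzes acetal formation between glutaraldehyde and the hydroxyls of polyvinyl alcohol, and the glutaraldehyde is already in the spinning solution, so only the HCl has to diffuse in. Two minutes might leave some regions undercured, but those should dissolve or fuse during washing and seven days at 37°C, which is what the trial would reveal. Polyvinyl alcohol can also resist water through crystallinity, but dissolution of the controls would show that spinning alone is insufficient. Any contribution from UV exposure is part of the procedure being tested.

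My strongest candidate for a misleading image is freeze-drying, since ice can create pores in a featureless hydrogel. Could the fibers merge into a gel and then appear porous again? I would expect that to leave sheets, cells or irregular struts on a scale set by the ice crystals. It would not plausibly rebuild distinct electrospun fibers with their original diameters and spacing in three independent batches. The before-and-after comparison separates those outcomes.

The fibers could also swell in medium and shrink back on drying, so I can't read the micrographs as wet pore sizes. But a fiber that swells reversibly and remains distinct has survived, and survival is the claim. Dried salts or medium proteins might coat fibers or block pores, though that would obscure a good result and would not manufacture an open fibrous network. Substantial erosion should show up as thinning, breakage or collapse.

That leaves peptide retention, leaching of poly(acrylic acid) and residual aldehyde toxicity. The peptide and poly(acrylic acid) are only about 0.1% and 2% of the polyvinyl alcohol mass, and losing them would not contradict an intact network. Adhesion and toxicity bear on the later epithelial study, and this conclusion asserts nothing about either.

I would run the trial as described and, given that result, conclude that the procedure yields membranes whose fibrous structure withstands a week in medium.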